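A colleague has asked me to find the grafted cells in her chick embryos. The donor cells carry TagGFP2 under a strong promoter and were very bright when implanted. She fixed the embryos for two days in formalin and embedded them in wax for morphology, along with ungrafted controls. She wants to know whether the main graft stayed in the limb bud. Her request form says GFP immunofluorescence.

Do I need antibodies to find a bright clump? A cell full of reporter can lose much of its fluorescence and still stand out. TagGFP2 and mScarlet can manage that in mouse lung after the same fixation and embedding. If I begin with heat retrieval, I may destroy usable signal and spend two days replacing it.

So I'll cut 5 μm ribbons and hold back alternate sections. The first set gets a brief melt at 60°C, xylene twice, 95% ethanol, 75% ethanol and water, with each bath lasting 3 minutes. Then I'll add Vectashield with DAPI, find the limb by its nuclei and switch to the widefield FITC channel. I'll expose just short of saturation and photograph ungrafted limbs identically. Blood cells could fool me, so I'll distrust anything shining in both green and red.

Chick tissue is an extrapolation from limited evidence. Labs disagree about survival, and even bright reporters sometimes vanish. My check will be to immunostain the next section from an embryo known to contain a graft. Faint signal, no signal or any question about dim stragglers also sends me to the reserved slides.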